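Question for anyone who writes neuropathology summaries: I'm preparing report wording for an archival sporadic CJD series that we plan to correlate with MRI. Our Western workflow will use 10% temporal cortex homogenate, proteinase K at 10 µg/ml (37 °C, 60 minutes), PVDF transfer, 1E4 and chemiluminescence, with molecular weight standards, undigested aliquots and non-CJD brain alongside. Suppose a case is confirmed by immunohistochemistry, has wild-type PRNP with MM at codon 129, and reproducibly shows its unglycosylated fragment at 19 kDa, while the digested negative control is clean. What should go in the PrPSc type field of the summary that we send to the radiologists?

An unglycosylated fragment at 19 kDa in an MM case ordinarily reads as MM2. Immunohistochemistry secures the diagnosis, sequencing excludes a genetic form, and the standards and reproducibility make a sizing error unlikely. The clean digested control argues against residual normal PrP, but it cannot tell me whether this assay represents the abnormal forms fairly.

That brings me to the antibody. The 1E4 epitope lies right by the type 2 cleavage site around residue 97, and the antibody detects type 2 much more readily than type 1, whose fragment begins around residue 82. A small type 2 component could therefore dominate the blot while abundant type 1 shows poorly. Digestion at 10 µg/ml is also mild, so relatively protease-sensitive fragments may survive that would disappear under standard typing conditions.

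This matters particularly in MM patients, where type 1 is common, mixed types are frequent and pure type 2 is uncommon. One temporal sample cannot establish purity across the brain either. Radiologists would probably read MM2 as a specific subtype, and an MM1 or mixed case filed there would distort the comparison of cortical and basal ganglia signal.

The case could still be MM2, but I am confident that this blot alone cannot establish it. I would enter: "Provisional, 19 kDa (type 2-like) fragment detected with 1E4 in temporal cortex; type 1 or mixed type 1+2 not excluded; codon 129 MM." Before assigning an MRI group, I would repeat the blot with 3F4 after more stringent digestion, alongside known type 1 and type 2 samples.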